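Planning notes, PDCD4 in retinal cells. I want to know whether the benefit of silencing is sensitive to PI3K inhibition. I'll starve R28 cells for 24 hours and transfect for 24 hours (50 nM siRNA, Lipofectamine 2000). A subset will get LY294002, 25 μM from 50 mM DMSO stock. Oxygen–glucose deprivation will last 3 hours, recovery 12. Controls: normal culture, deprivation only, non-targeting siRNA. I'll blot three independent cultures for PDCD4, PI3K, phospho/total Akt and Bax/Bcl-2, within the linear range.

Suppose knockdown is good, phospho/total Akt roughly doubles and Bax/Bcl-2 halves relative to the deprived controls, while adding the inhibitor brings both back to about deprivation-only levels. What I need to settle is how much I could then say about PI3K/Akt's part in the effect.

If this conclusion turned out wrong despite clean controls, I would look first at the inhibitor addition, since none of the listed controls reproduces it. Could the solvent be responsible? Diluting 50 mM to 25 μM gives 0.05% DMSO. Trouble usually needs something like ten times that, so even in starved, transfected cells it is very unlikely to halve Akt phosphorylation and double Bax/Bcl-2. I would match the vehicle, but it doesn't change my reading.

Next I wonder whether LY294002 harms all deprived cells and merely cancels an unrelated benefit of silencing. That is possible, because basal PI3K activity supports survival. However, knockdown itself raises Akt phosphorylation, and returning that to the deprivation-only level returns Bax/Bcl-2 there too. If protection were largely independent of Akt, I would expect some to remain at that matched level. Cancellation would need a separate harm of about the same size. LY294002 does also inhibit mTOR and CK2 at this concentration, so I can't exclude that, but the pathway explanation is simpler.

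I would therefore say that PDCD4 silencing increases Akt phosphorylation and lowers Bax/Bcl-2 in deprived R28 cells, and that this shift is sensitive to LY294002, supporting a contribution from PI3K/Akt. That assumes the non-targeting siRNA resembles deprivation alone. It doesn't establish that PDCD4 acts directly on PI3K, that Akt is the only route, or that more cells survive. To claim dependence more firmly, I would include non-targeting siRNA plus inhibitor under deprivation and check that the knockdown advantage shrinks, then confirm with a selective Akt inhibitor and a cell death measurement.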